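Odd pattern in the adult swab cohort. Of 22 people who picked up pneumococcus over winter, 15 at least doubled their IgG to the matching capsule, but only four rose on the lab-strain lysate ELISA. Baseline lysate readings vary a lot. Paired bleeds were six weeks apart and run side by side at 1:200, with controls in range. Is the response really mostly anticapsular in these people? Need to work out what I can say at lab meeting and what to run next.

You can't conclude that yet. The capsule response looks real, but a lysate ELISA can easily miss responses to proteins. Adults already have antibody to many pneumococcal antigens, so large rises against a few barely move the total. That's my best bet, and it fits your variable baselines.

The next possibility is saturation. At 1:200, high-baseline sera may be near the plateau, where doubling the antibody hardly changes the OD, even with controls in range. Check whether your four risers had the lowest baselines, which would fit either explanation. The lab strain may also lack the relevant targets, since PspA and PspC vary considerably, and pilus and PsrP are absent from many strains. And if your lysate is from mid-log broth, it may understate the response, because pneumococci in the nose grow as biofilms and make a different mix of proteins.

First, rerun six to eight pairs spanning the baseline range in threefold dilutions from 1:100 to about 1:200,000, against a pooled serum standard. Calculate fold changes from interpolated units. If rises appear, the single dilution was the problem, and you should rerun all 22. If titres stay flat, compare those pairs on broth and 24-hour biofilm lysates, lysed identically and coated at equal protein. Use a strain that forms good biofilms by crystal violet staining. Compare fold changes, since a stronger signal won't necessarily reveal more rises.

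Then test individual proteins by ELISA or multiplex beads. I'd start with PspA families 1 and 2, PspC, pneumolysin, PhtD and PsaA. Rises there with flat lysate titres would support masking. If you kept the carriage isolates, compare a few people's own isolate with the lab strain to test for mismatch, absorbing the sera with cell wall polysaccharide and matching capsule first. Paired Western blots are a cheap fallback if you can't get purified proteins.

Check too that the capsule assay included cell wall polysaccharide and 22F absorption, and add an unrelated serotype to confirm specificity. Paired sera from people who stayed swab-negative will show how much change occurs without detected acquisition.

At lab meeting, I'd say: "Fifteen of 22 people at least doubled their IgG to the acquired serotype. Four rose against lab-strain lysate at a single dilution. These assays differ in their ability to detect a rise, so we don't yet know the size of the antiprotein response."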